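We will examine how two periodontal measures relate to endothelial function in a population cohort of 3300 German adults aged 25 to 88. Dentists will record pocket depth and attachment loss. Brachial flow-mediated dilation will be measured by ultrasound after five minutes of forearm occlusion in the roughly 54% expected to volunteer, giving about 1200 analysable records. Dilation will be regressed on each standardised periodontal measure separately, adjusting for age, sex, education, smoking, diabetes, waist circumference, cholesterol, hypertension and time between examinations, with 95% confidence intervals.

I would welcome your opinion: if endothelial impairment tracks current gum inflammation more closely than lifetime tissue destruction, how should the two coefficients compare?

Let's start with what each measure records. Pocket depth reflects the currently inflamed pocket and can shrink with treatment. Attachment loss accumulates over life and includes recession at sites that are now healthy. Since impairment means less dilation, a harmful association gives a negative coefficient.

We analyse only about 36% of the cohort, so could selection mislead us? Healthier volunteers alone would not necessarily bias the slopes. Inclusion would have to depend on gums and dilation beyond our covariates, and to reverse the ranking it would have to affect the two periodontal measures quite differently. With the same people in both models, that seems unlikely.

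We should also remember that the measures are strongly correlated, so attachment loss will inherit part of any pocket-depth association. That narrows the gap without reversing it.

Under the hypothesis, then, we expect pocket depth to have the more negative coefficient per standard deviation, with attachment loss more weakly negative or near zero. We should estimate their difference directly, for example by bootstrapping both models together, because one interval excluding zero while the other includes it would not show that they differ.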